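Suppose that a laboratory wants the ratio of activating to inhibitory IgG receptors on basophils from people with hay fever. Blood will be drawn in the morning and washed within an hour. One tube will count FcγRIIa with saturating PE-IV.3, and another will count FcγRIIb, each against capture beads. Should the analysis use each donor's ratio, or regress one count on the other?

Both analyses assume separate measurements of two closely related proteins. Yet an antibody driven to saturation may also occupy its target's relative. One quantity then enters both columns of the data, producing an association that biology did not supply.

Because IV.3 can bind FcγRIIb, the apparent IIa count is roughly IIa + f × IIb, where f is the fraction bound. Every ratio is raised by f, and the regression acquires a spurious positive slope. An illustrative f of 0.1 would about double a typical resting basophil's ratio, and the receptors might wrongly appear to be regulated together.

Either analysis must therefore start from blocked samples. Treat cold, washed cells in azide buffer with a validated Fc block, which need not impair detection. Add unlabeled aglycosylated 2B6 (N297Q) to every IIa tube, at 10 µg/mL for about 15 minutes, followed by IV.3 with no intervening wash. Withhold it from the IIb tube. As the effect is not found consistently across laboratories, verify that 2B6 clears B cell staining without changing monocytes. Then calculate each donor's ratio from the blocked count.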